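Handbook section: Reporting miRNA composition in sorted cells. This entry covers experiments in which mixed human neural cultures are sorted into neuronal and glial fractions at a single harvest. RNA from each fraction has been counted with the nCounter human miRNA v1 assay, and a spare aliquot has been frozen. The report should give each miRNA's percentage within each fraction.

1. Run qPCR for expected miRNAs, always including miR-124. This kit can miss it, and confirming high counts cannot reveal omissions.
2. Include at least two anchors measured well on both platforms, to link their scales.
3. For each missed target and sample, average normalized anchor counts × 2^(anchor Cq − target Cq) across anchors. Label this approximate and qPCR-derived, since assay efficiencies vary.
4. Substitute it and recompute all percentages, because an omission inflates the rest.
5. Test the panel with synthetic miR-124, since evidence for the gap is limited.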